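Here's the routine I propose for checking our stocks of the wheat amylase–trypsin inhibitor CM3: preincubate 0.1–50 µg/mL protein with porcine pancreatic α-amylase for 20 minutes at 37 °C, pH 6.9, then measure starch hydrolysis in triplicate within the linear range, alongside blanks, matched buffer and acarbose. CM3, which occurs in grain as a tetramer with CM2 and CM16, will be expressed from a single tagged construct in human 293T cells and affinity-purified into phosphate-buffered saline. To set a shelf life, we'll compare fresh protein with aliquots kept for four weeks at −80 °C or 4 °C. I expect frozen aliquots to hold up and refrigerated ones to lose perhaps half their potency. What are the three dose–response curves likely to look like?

Let's see what would give us a curve in the first place. CM3 is about 16 kDa, so your top dose is roughly 3 µM, plenty for a tight-binding inhibitor. The preincubation and pH are reasonable, and matched buffer takes care of the saline. Human cells can form its disulfides if it goes through the secretory pathway, although the tag or folding could still affect it.

But even perfectly folded, is this the same inhibitor as the one in grain? There, CM3 works in a complex with CM2 and CM16, and strong amylase inhibition depends on that assembly. You're expressing one subunit, and 293T cells supply neither partner. Then there's the enzyme. The tetrameric wheat inhibitors act mainly on insect amylases, whereas strong inhibition of mammalian amylase is more characteristic of the dimeric ones, such as 0.19. So you have an incomplete inhibitor facing an unfavourable target, and adding the partners alone might not rescue it.

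Would your controls catch that? Acarbose would show that the enzyme can be inhibited, but it says nothing about whether CM3 can do it. And if fresh protein barely inhibits, intact and degraded aliquots will look alike. The refrigerated stock could deteriorate badly while appearing just as good as the frozen one.

So I'd expect three nearly flat, overlapping curves close to 100% amylase activity, perhaps dipping slightly at the highest doses, with no usable IC50 or measurable twofold shift. I can't exclude some residual activity, but I wouldn't base a shelf life on it.

I'd drop amylase inhibition as the stock check and use the activity you actually need CM3 for, such as TLR4-dependent cell activation with endotoxin controlled, if that's its purpose. Confirm that fresh protein gives a clear dose response in that assay before starting the four-week comparison.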